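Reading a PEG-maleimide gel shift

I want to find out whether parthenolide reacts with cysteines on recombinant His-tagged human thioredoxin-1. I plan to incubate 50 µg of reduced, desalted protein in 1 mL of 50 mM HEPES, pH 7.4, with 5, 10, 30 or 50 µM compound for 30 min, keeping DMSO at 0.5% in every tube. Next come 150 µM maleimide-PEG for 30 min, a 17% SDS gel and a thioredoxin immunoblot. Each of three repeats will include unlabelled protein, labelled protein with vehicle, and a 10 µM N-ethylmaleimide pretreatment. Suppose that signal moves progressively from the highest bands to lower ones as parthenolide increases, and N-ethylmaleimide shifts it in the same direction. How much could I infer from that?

Let's count thiols first. At roughly 13 kDa, our thioredoxin is about 4 µM, and five cysteines give about 20 µM thiol. Parthenolide runs from a quarter of an equivalent to 2.5 equivalents, so a graded response makes sense. N-ethylmaleimide at 10 µM can block only about half, so we expect a partial shift.

Could the PEG reagent run out? We have 150 µM against 20 µM thiol, desalting has removed the reductant, and parthenolide does not consume maleimide. Accessible thiols label within minutes, well ahead of hydrolysis, so lower bands should reflect fewer available cysteines.

Could parthenolide instead shift the pH? It is neutral, and even complete lactone hydrolysis would release only 50 µM acid into 50 mM HEPES, moving the pH by roughly 0.002. That cannot matter. Air oxidation could also hide thiols, but the vehicle shares that exposure, and parthenolide is a Michael acceptor with no obvious way to oxidise them.

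We can reasonably infer that parthenolide blocks thioredoxin cysteines in a concentration-dependent way, most likely by covalent addition. The gel does not identify the residues, give exact occupancy or show inhibition in cells. Mass spectrometry, looking for additions of 248 Da, would confirm and locate the adducts.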